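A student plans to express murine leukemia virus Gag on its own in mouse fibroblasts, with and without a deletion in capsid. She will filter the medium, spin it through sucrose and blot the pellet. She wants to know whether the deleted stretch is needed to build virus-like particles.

**Would a strong band answer her question?**
No. It shows only that sedimentable Gag is released. In HEK293T cells, HIV-1 Gag without its capsid N-terminal domain gives a band although the cells show dense membrane patches and no recognizable particles.

**Will her mutant behave that way?**
That is unknown, so she should examine thin sections by electron microscopy from the same transfection, with full-length and empty-vector controls.

**What decides the matter?**
Spherical buds and free particles establish particle formation. If she sees only patches while full-length Gag makes spheres, she should report abnormal assembly.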